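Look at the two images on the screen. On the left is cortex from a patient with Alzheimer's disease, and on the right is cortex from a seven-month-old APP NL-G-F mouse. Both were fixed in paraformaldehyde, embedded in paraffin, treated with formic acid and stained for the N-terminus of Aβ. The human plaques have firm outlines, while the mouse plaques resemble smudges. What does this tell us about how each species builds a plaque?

If you wrote "mice build looser plaques", you may have mistaken preparation for biology. Identical treatment does not guarantee equal preservation. Human plaques tolerate paraformaldehyde and formic acid, but knock-in plaques can emerge diffuse, with their Aβ38 smeared or invisible.

So halve a few fresh mouse brains. Give one side a day in Bouin's or Davidson's fluid, which yields solid plaques, and the other side paraformaldehyde. Retrieve, stain and photograph both alike. The evidence is qualitative, so look for yourselves. If the smudges follow the fixative, you cannot blame the species.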